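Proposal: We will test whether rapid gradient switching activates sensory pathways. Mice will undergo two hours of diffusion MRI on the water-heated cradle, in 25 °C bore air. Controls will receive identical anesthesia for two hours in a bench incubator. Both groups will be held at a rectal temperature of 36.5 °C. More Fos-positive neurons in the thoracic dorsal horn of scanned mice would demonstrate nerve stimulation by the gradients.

Review: Anesthesia can alter Fos, but it is matched here.

The groups reach the same internal temperature by different routes, however. Warm surroundings reduce heat loss, whereas a small heater must offset it, and can do so only by being much hotter than the body it touches.

Only the scanned mice take their heat through a patch of trunk skin, which projects to the very segments being counted. Noxious heat induces Fos there, so a positive result could be wrongly attributed to the gradients.

Floor heating alone can leave a mouse with a normal core, a back near 35 °C and an underside at 44–47 °C. The applicants should measure the skin contact over the pipes, in the bore, with probes calibrated there. Above about 39 °C, they should enclose the animal in air near 36 °C and cool the floor accordingly. Controls should lie in that same apparatus with the gradients idle.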